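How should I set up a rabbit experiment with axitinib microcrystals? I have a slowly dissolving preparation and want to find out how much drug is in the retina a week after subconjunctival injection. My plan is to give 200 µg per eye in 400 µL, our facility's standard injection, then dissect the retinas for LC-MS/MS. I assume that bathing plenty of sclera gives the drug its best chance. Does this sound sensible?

Test that assumption before you commit. With sunitinib pamoate microcrystals in albino rabbits, spreading a fixed dose through 500 µL leaves about a fifth of the one-week retinal level that 5 µL gives. Extra uptake by conjunctival blood and lymph vessels might be responsible, or backflow along the needle track. The cause is unsettled, as is whether axitinib behaves similarly.

Make two preparations with identical drug and excipient masses per dose, one in 400 µL and one in 5 µL. If the concentrated one clogs or dispenses unevenly, add only enough liquid to make it reliable. Mix both at the last moment, and assay what comes out of the needle to verify equal doses.

Inject several rabbits with each, collect any leakage on swabs for assay, and measure the retinas at day 7. Drug-rich swabs mean you should inject less fluid or seal the site better. Blank ones argue against immediate backflow without proving vascular loss.

Adopt whichever volume gives clearly more retinal drug. If the two groups cluster tightly together, keep your facility's standard.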